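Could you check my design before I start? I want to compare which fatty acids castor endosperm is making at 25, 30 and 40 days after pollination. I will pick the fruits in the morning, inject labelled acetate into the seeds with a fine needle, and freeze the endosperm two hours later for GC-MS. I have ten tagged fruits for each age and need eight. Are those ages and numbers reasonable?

Go ahead with all three ages and the fruits you have. Age limits injection when castor seeds receive Agrobacterium and must then live on the plant for roughly three weeks. In that case, nearly all those treated at 20–30 days abort, so you would choose the oil synthesis peak near 40 days and still lose half or more. Your fruits are already picked and will be frozen within two hours, so later abortion cannot cost you samples. Two spares per age is a sensible handling margin. Keep the labelling time identical throughout.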